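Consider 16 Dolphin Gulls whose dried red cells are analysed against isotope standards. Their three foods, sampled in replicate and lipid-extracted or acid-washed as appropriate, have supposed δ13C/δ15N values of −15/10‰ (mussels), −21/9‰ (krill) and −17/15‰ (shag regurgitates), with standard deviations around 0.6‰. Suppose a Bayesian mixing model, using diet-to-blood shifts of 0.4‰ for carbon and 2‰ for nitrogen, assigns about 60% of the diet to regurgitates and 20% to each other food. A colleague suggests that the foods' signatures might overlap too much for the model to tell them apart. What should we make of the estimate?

The detail to notice is how far apart the foods lie compared with their scatter. Mussels and krill are only 1‰ apart in nitrogen, and mussels and regurgitates only 2‰ apart in carbon, so either isotope alone would leave some ambiguity. The model uses both together, however. Mussels and krill differ by 6‰ in carbon, and regurgitates sit 5 to 6‰ above both in nitrogen. On a plot of one isotope against the other, each pair is roughly 5 to 7‰ apart, or about nine to twelve times the standard deviation.

For overlap to undermine the estimate, two foods would have to lie within a couple of standard deviations of each other, or one would have to fall near the line joining the other two, so that a mixture could imitate it. Neither is true here. The foods form a broad triangle, and two isotopes, with the requirement that the proportions sum to one, are enough to determine three contributions.

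We can also see what the result implies. A diet of 60% regurgitates, 20% mussels and 20% krill averages −17.4‰ for carbon and 12.8‰ for nitrogen, comfortably inside the triangle. Adding the diet-to-blood shifts gives red cells at about −17.0‰ and 14.8‰. No blend of mussels and krill could bring the blood above about 12‰ in nitrogen, so reaching 14.8‰ requires a large share of regurgitates. The carbon value then divides the remainder between the other two foods.

The colleague's concern therefore does not apply, and we can report the estimate with its credible intervals. Shag regurgitates supplied about 60% of these gulls' assimilated diet over the several weeks that red cells reflect, with mussels and krill each supplying about a fifth.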